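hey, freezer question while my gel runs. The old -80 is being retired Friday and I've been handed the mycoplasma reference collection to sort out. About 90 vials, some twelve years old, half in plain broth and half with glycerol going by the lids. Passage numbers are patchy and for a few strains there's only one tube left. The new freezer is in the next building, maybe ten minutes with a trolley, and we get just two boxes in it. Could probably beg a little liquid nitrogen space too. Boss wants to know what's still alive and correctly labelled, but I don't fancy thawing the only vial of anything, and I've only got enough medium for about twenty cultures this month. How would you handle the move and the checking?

Move everything frozen now and test later. Two 81-place boxes will hold the lot. Once the new freezer is stable at -80, inventory the vials on dry ice, photograph the labels and transfer them into prechilled boxes. Transport them in secondary containment under dry ice in a vented cooler. Put duplicates in vapour-phase nitrogen if you can.

Spend about fifteen cultures on important strains with spares, starting with the oldest plain-broth stocks, and keep five for controls and repeats. Freeze fresh aliquots from whatever grows, and confirm species by PCR or 16S sequencing.

Leave sole vials until you've proved the medium works, then scrape a little from the frozen surface without thawing. Give your boss a list marked verified, not recovered or untested, plus next month's medium order.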